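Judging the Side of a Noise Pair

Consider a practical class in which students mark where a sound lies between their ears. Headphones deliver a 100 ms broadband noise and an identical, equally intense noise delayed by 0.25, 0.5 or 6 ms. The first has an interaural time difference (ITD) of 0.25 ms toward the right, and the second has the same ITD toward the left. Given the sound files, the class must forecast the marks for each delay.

The forecast depends chiefly on whether level differences agree across frequency. Adding a delayed copy produces a comb of peaks and notches. At frequency f, delay D and ITD magnitude T, the right ear's gain is 2|cos(πf(D+T))| and the left ear's is 2|cos(πf(D−T))|.

At 0.25 ms, the left gain is always 2. The right never exceeds it, so expect marks on the lagging left side. At 0.5 ms, the left ear is stronger by roughly 8 dB or more at 500–750 Hz. Since long-term phase favors neither side, it is tempting to let this region decide. Across the spectrum, however, the advantage alternates and appears to exert little pull. Expect marks on the leading right side. At 6 ms, the lead should still dominate, but let students mark two images.

Neutral long-term phase also conceals a timing cue. Within a cochlear band, ITD tends toward the lead as the envelope climbs and toward the lag as it drops. To model an emphasis on climbs, pass each ear's summed signal through gammatone filters covering 0.2–1.5 kHz. Obtain Hilbert envelopes and phases, and convert interaural phase difference to ITD by dividing by 2πf. Express each envelope's slope as a z-score, using that band and ear's mean slope and standard deviation during the overlap. Weight every instant by the product of the two ears' values of 1/(1+exp(−z)). Build weighted ITD histograms over the complete sound, average over bands and about 100 fresh noises, and read their displacement and skew.

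Verify that the unweighted overlap is centered and that weighting leaves independent noises unshifted. Have students judge independent noises too. Subtracting those marks from the identical-noise marks estimates the overlap's contribution, which increases with duration and is gone at delays near 16 ms.

This mechanism remains unproven, and angles require calibration. Pilot other ITDs, and do not extend the forecast to clicks or narrowband sounds.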